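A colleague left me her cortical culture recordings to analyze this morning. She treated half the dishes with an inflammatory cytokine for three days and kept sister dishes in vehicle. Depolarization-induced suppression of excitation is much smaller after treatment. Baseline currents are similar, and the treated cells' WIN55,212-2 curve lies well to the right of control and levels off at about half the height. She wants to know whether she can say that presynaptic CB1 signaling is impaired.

My first thought is whether WIN is an adequate probe. It causes trouble when its curve looks normal and someone takes that as proof of healthy receptors. An agonist that efficacious can hide a substantial deficit, probably because it needs only a fraction of the receptor pool. Findings differ among labs, so with overlapping curves I would check for myself using 2-AG and THC.

Her curves don't overlap, though. The treated one has shifted and its plateau has dropped, so whatever reserve these terminals have, it hasn't hidden the deficit. I don't need a more sensitive agonist to detect something that is already visible.

I'll do the standard analysis. Each response becomes percent inhibition, 100 × (1 − drug amplitude/baseline amplitude). Then I'll fit logistic curves and report the differences in EC50 and maximum with confidence intervals. Provided those bear out the plots, my answer is yes, CB1-mediated inhibition is impaired. I'll word it as reduced function, since these recordings don't count receptors.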